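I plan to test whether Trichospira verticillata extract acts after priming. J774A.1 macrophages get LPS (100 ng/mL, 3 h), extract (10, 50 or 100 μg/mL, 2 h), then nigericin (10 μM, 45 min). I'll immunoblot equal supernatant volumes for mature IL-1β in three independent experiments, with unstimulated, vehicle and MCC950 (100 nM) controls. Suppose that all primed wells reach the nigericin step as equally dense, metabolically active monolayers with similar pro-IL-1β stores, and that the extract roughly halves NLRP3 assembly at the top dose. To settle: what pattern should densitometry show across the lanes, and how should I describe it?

Let's start with what makes the band. LPS builds up pro-IL-1β, nigericin drives the potassium efflux that triggers NLRP3 assembly, and caspase-1 produces the 17 kDa mature form that we collect in the supernatant. Because the extract goes on after priming, we are mainly probing those later steps.

We might worry that a crude extract at 100 μg/mL damages the cells, so that a faint band just means fewer working macrophages. To mimic a halving, though, it would have to remove or disable roughly half of them, or deplete their precursor. Our wells reach nigericin equally dense, metabolically active and similarly stocked with pro-IL-1β. Toxicity would therefore have to be absent for two hours and then become severe within 45 minutes, which is unlikely. The same facts make equal supernatant volumes a fair basis for loading.

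We should also ask whether half the assembly means half the band. Caspase-1 is catalytic and its substrate is finite, so the relationship need not be exactly proportional. However, cells tend to assemble one speck and release IL-1β in a largely all-or-none way, so fewer responding cells should give a clearly weaker signal over this short window, provided the exposure is not saturated.

So we expect little or no mature IL-1β in the unstimulated lane, a strong band with LPS, nigericin and vehicle, and a much weaker one with MCC950. Setting vehicle to 100% on each blot, the extract should give a graded decline, with 10 μg/mL probably close to vehicle, 50 μg/mL intermediate and 100 μg/mL at roughly half. We can describe this as a concentration-dependent, partial reduction in nigericin-induced mature IL-1β release when the extract is added after priming, without loss of viability or precursor before stimulation. That is consistent with inhibition of NLRP3 activation, although this blot alone does not identify assembly as the affected step.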